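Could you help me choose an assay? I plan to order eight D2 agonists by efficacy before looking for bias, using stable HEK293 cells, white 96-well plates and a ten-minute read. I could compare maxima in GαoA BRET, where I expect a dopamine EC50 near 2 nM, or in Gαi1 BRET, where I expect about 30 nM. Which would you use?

The same agonist acting on the same receptor at such different concentrations suggests that one assay needs very little activation. Undemanding tests let weak and strong inputs both earn top marks. Bees trained on an odour blend can respond equally to well and poorly learnt components, probably because a strong whiff triggers even a faint memory.

Your weak agonists are those faint memories, and efficient coupling to GαoA is the strong whiff. Spare receptors can carry them to dopamine's maximum, even a compound that appears inactive by cAMP. You would overrate them, and might then mistake their small arrestin responses for bias.

So use Gαi1, and predict plateaus of 95–100% if you also run GαoA. Reports from other labs are mixed, so check with aripiprazole: wherever it equals dopamine, the maxima cannot rank efficacy. Titrate to about 10 µM and leave the fitted maximum free. When you turn to bias, read arrestin at ten minutes too, fit the operational model, and subtract dopamine's log(τ/KA) from each ligand's. Claim bias only if that normalised transduction coefficient differs significantly between pathways.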